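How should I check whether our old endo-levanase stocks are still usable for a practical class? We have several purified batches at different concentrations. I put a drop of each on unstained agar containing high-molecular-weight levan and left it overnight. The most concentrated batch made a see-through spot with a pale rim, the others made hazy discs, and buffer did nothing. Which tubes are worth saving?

The usual test is to save whatever clears the plate, but that can throw away working enzyme, because limited cleavage can turn levan agar hazy. Hold on to every batch that produced either change.

To confirm, punch out the discs, melt them at 100°C, and compare them with buffer-spot and untouched agar on a sugar-stained silica thin-layer chromatogram. A series of oligosaccharide spots found only in the treated agar supports endo-activity. Evidence for the haze comes from just one enzyme and levan combination, so let the chromatogram decide.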